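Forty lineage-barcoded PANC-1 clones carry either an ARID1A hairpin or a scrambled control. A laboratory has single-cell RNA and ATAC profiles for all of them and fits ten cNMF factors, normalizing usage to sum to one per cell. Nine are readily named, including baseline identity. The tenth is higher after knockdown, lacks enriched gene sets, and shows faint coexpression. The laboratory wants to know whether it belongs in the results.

Data like these can arise when weakened chromatin control lets each cell derepress its own assortment of genes, which NMF collects into one factor.

Why is enrichment a poor reason to drop it?

Scattered derepression need not follow any pathway or involve the same genes in another line. Filtering could therefore erase a common response to knockdown.

Which comparison matters most?

Compare it with factors refitted at rank ten on 30 datasets in which each gene is independently shuffled across cells. For every factor, calculate median cell-cell correlation over its top 20 genes in the top 5% of cells using it. Also rank-correlate median clone usage with observed dispersion, the median distance to the clone centroid in 30 principal components. Look for similarity below the null and a dispersion correlation above it.

When can it be reported as a variability axis?

Those results should persist at matched depth and within knockdown clones, with independent support such as rising ATAC peak entropy. Its cells are then described as heterogeneous. This would not show that variability causes adaptation.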